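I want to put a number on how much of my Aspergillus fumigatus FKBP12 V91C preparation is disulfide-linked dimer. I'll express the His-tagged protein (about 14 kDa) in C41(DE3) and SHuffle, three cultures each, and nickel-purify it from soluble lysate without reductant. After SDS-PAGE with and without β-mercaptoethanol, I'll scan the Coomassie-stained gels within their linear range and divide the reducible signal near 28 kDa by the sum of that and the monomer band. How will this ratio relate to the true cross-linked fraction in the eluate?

Let's start with what the stain counts. Coomassie signal roughly follows protein mass, so a dimer gives twice the signal of a monomer and contains twice the subunits. Our ratio therefore measures the fraction of subunits in dimers, with no factor of two needed.

Could the 28 kDa band be something else? An impurity would have to bind nickel, run at that size and move on reduction. Suppose we load 5 µg and see 30% dimer, or 1.5 µg. A single contaminant in a decent preparation might contribute roughly 0.05–0.1 µg, worth only a point or two even if all of it were reducible. Most E. coli nickel contaminants will stay put with mercaptoethanol and be subtracted. We can also check that the signal lost at 28 kDa reappears at 14 kDa. This matters only if the dimer band is very faint.

Now we set the chemistry against the clock. Free cysteines have hours to oxidize during lysis and purification, typically near pH 8, but dimer formed then really is in the eluate. Only changes after sampling are errors. In sample buffer we have roughly 20 µM protein, unfolded and SDS-coated, at pH 6.8 for a few minutes of heating. Little cysteine is in the reactive thiolate form, so new oxidation should be slight, and exchange between Cys91 thiols and Cys91 disulfides merely swaps partners. Adding about 20 mM N-ethylmaleimide before SDS is cheap insurance, and we should keep reducing lanes apart because mercaptoethanol diffuses.

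So we should expect the ratio to track the true cross-linked mass fraction in the eluate, probably within several percentage points as a rough estimate. It describes the eluate when sampled, so we should keep handling times equal for both strains and avoid reading it as the fraction that was dimeric inside the cells.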